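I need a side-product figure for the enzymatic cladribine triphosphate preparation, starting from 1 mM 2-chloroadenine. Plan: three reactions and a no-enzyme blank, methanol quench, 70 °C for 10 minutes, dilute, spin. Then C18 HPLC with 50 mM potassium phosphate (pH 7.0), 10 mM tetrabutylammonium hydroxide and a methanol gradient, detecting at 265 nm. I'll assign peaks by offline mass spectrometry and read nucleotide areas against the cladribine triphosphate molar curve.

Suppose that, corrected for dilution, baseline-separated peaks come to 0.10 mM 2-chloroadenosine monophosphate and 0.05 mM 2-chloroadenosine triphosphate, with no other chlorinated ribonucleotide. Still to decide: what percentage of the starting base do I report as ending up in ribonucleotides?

The calculation depends on whether a cladribine triphosphate curve can measure compounds with a different sugar and phosphate count. Absorbance at 265 nm comes from the 2-chloroadenine ring, which all these nucleotides share with the same N9 linkage. Phosphates and the ribose 2′-hydroxyl absorb essentially nothing there and barely perturb the ring. At pH 7.0, the base also has the same protonation state in each. The compounds elute at different methanol concentrations, which can shift the spectrum slightly, but detection near the broad absorption maximum limits that effect. At constant flow, differences in peak width do not alter the integrated response. A rough allowance of 5% in response would move the result by less than one percentage point, whereas shifting it by five points would require an implausible error of about a third.

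The heated quench could also hydrolyse some triphosphate, or briefly allow residual enzymes to redistribute phosphates. Ten minutes at 70 °C near neutral pH should cause little chemical hydrolysis, and conversion among triphosphate, diphosphate and monophosphate would leave the ribonucleotide total unchanged. Only loss of the last phosphate or cleavage of the base would remove material from that total, and neither should be appreciable under these conditions. With the peaks resolved and assigned by mass, there is little reason to doubt the sum.

Each product contains one 2-chloroadenine unit, so the concentrations add directly, without weighting for phosphate number: (0.10 + 0.05) mM divided by 1 mM is 0.15. The figure to report is 15% of the starting base in ribonucleotides, comprising 10% as 2-chloroadenosine monophosphate and 5% as 2-chloroadenosine triphosphate, quantified by HPLC at 265 nm against cladribine triphosphate.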